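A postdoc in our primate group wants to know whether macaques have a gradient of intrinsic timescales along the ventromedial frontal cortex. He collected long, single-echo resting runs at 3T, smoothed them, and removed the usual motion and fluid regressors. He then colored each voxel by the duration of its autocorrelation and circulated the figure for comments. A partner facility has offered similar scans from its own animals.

He should accept those scans, because one map cannot separate a neural gradient from a gradient in image quality. In smoothed human 3T data, ventromedial voxels with weak signal tend to have longer autocorrelation. The noise near air spaces seems to be slow, so it can pass for slow neural activity. Human reports are mixed and macaque heads are shaped differently, so he must establish whether this happens in his animals.

He should begin with a map of temporal signal-to-noise ratio (tSNR), dividing each voxel's mean by its standard deviation over time. The mean has to be saved before denoising removes it.

Next he should calculate autocorrelations to roughly 100 seconds, or further if they are still falling, and fit A(t) = a·exp(−bt) + c. The curve reaches 0.1 at ln[a/(0.1 − c)]/b. Curves with c of 0.1 or more never get there and need flagging, and he should try other thresholds too.

The decisive work comes next. He should plot these times against tSNR, looking for a downward slope, and regress time on tSNR within each facility's data. With both sets of residuals on a common template, he can correlate them across voxels. A gradient that vanishes after adjustment cannot be distinguished from signal quality. One that remains at both facilities is reproducible beyond tSNR, though shared skull anatomy could still produce it.

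As a reference, he should compare the region's median autocorrelation with that of a well-imaged sensory area in the same monkeys, then repeat the comparison using voxels of similar tSNR. Which area is slower is more dependable than either duration.

Finally, he should vary the smoothing and high-pass filtering. The slope could reverse in fine, unsmoothed voxels dominated by thermal noise. Stronger filtering could flatten it, but would remove slow neural activity as well.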